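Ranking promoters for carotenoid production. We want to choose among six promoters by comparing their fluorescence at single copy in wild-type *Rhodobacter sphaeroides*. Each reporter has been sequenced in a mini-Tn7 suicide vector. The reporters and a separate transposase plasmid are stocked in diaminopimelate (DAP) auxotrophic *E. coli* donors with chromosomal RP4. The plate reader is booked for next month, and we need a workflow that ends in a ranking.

1. Secure integrants first, because mating just the two donors with this recipient can yield no colonies.
2. Add a DAP-auxotrophic helper carrying pEVS104. It improves recovery even though both donors encode RP4.
3. In parallel, give the recipient a pBBR1 plasmid constitutively expressing tnsABCD, maintain selection, and then mate in each reporter. This raises recovery substantially, probably because transient transposase expression is limiting.
4. Select without DAP to remove the *E. coli*.
5. Cure the pBBR1 plasmid by unselected growth and confirm junctions by PCR, so that you rank comparable strains.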